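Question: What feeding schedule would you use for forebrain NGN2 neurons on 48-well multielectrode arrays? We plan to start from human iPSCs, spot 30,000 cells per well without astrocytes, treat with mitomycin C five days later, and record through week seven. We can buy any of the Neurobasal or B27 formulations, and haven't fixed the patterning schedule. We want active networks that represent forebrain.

Best answer: People tend to worry about dividing cells overrunning such a long culture, but your mitomycin step covers that.

The harder matter is that you want two things from one medium, activity and identity, and your instrument reports only one. Immature cells can be steered to a different fate by their surroundings while remaining perfectly functional. If you choose conditions by performance alone, you won't see it happen.

For you, the tempting choice is Neurobasal Plus/B27 Plus from the day of spotting. Newly induced neurons respond to it with much more HOXA1 and less TBR1, even when they have been patterned to forebrain. Retinoids in the proprietary supplement are the suspected explanation, but that hasn't been established. The cells spike regardless, so you would collect seven weeks of convincing data from posteriorised neurons.

Establish the region first, and save Plus for the second week. Before any doxycycline, give six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, in E6 for one day and then N2B27. Four days gets you PAX6 RNA, but robust protein takes six. Wash and induce for two days with 2 µg/mL doxycycline. Spot the cells in standard Neurobasal with B27 without vitamin A and your plating additives, and keep the feeds on days two and five retinoid-free too. On day seven, switch to Plus, which now supports strong firing with little change in expression, and replace half every four to five days.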